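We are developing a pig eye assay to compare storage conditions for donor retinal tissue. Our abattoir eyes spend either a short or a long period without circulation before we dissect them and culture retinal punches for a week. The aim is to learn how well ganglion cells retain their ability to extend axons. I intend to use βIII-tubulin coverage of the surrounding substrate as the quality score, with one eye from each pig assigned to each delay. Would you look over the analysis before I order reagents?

Order a GFAP antibody too, and base your score on GFAP-negative axons crossing a fixed line. In rats, retinal ischemia increases the number of Müller cells and astrocytes leaving explants, and a subset express βIII-tubulin. If pig tissue behaves similarly, glial coverage could make a damaging delay look harmless or even helpful.

Label equal-diameter punches for both proteins and for nuclei, and capture their whole margins. An observer unaware of the delay should count narrow, uninterrupted fibers with tubulin but no GFAP at 200 µm from the margin. Settle overlaps by confocal imaging, since axons often use glia as a track. Average around five to eight attached punches per eye and compare delays within each pig. Track migration separately by dividing external GFAP area by punch area.

The rat evidence is limited and may not carry over to pig eyes after death. In your first batch, check how much tubulin signal belongs to glia at each delay. If it is negligible at both, coverage remains a usable shortcut.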